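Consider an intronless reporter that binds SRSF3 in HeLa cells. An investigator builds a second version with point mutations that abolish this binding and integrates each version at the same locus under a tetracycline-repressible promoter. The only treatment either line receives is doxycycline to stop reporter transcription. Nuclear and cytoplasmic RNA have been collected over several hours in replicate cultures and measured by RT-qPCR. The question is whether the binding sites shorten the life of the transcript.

Fit a decay curve for each reporter and compare the rates. Normalize to a stable RNA, express both fractions per cell equivalent, and add them, so that export is not counted as destruction. Plot the natural logarithm of the proportion remaining against time. If the plot is straight, its slope is −k and the half-life is ln(2)/k. Estimate uncertainty from the independent cultures.

Interpretation is harder when SRSF3 itself is depleted. In HeLa cells, that treatment also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT, so a transcript may survive simply because decay machinery is scarce. Such experiments require a blot for those proteins. Here, only the reporter sequence differs, and both lines retain their SRSF3. The ordinary comparison is therefore valid without that blot.

Examine the fractions separately as well, since SRSF3 supports export and a change of location can alter an RNA's lifetime. If the mutant decays more slowly with a similar distribution, conclude that the sites promote turnover of the transcript that carries them.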